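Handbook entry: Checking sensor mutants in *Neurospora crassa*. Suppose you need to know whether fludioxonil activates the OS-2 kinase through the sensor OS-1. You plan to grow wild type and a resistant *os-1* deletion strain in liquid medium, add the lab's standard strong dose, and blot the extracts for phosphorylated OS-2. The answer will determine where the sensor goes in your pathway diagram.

1. Give both strains vehicle, the standard dose, and tenfold and hundredfold dilutions. In *Neurospora*, high fungicide doses trigger phosphorylation without this sensor, so the strong dose alone can hide its contribution.

2. Sample several times, because a delayed response can look like an absent one.

3. Measure at least one OS-2 target transcript alongside the blot. A strong resting band could conceal a small rise.

4. Compare each strain with its own vehicle control and with untreated wild type, since baselines can differ. Confirm that wild type responds, or the mutant's silence means nothing.

5. If the range needs resetting, try about 1, 10 and 100 times the concentration that inhibits wild-type growth by 90%. This is only a starting guess, and plate values may not suit liquid cultures.

6. Test growth separately, because resistant strains can still signal.

7. If only wild type ever responds, keep the standard dose. If the strains match until both stop responding, call the sensor dispensable for this response. If the mutant responds only at the top, judge dependence at lower doses that still activate wild type.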